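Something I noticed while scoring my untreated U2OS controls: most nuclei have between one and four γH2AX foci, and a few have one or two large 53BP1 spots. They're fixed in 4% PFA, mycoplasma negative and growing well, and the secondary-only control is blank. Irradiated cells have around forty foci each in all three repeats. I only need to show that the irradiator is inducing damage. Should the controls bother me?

No, those controls look normal for U2OS. A few γH2AX foci are expected from everyday replication stress in this line. The large 53BP1 spots are most likely 53BP1 nuclear bodies, which form in G1 around DNA left under-replicated in the previous cycle.

Going from between one and four foci to around forty in all three repeats, with a blank secondary-only control, clearly shows that the irradiator is inducing damage. For the write-up:

- Score both groups with the same imaging settings and threshold, ideally about 100 nuclei per condition per repeat.
- Plot foci per nucleus with the three repeat means overlaid, and use those means for any statistics.
- Report the control counts as they are, along with the dose and time to fixation.

If you also want a percentage of positive cells, use a cutoff above your baseline, such as more than ten foci. You don't need another experiment.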